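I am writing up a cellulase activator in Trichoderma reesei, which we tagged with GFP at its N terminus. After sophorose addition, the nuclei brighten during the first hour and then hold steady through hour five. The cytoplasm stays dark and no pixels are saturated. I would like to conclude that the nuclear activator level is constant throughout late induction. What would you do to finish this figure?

The figure needs a Western blot from the cultures you image. GFP withstands proteolysis that can destroy the attached activator, and the leftover tag appears to cross this fungus's nuclear envelope poorly. Your plateau could therefore conceal a decline, even with that dark cytoplasm.

1. Confirm that the fusion complements the deletion strain, and compare it with a C-terminal version. The wrong end can cost both function and signal.
2. Repeat the induction. At 0, 1, 2, 3 and 5 hours, take images and immediately freeze mycelium from the same flask. Extract cold with protease inhibitors.
3. Load about 20 µg per lane and probe with anti-GFP. Do not trim away the lower membrane, because free GFP runs near 27 kDa.
4. Include the untagged parent and a much smaller load of a GFP-only strain. Image that strain too, to see whether GFP equilibrates between nucleus and cytoplasm. Carry a stable fusion through the extraction to help detect breakdown in the tube.
5. Using unsaturated bands, calculate the full-length signal divided by the loading signal. Also calculate the intact fraction, which is full-length signal divided by all GFP-specific signal in the lane.
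6. If that fraction remains high, your images are a fair proxy. If it sinks, take abundance from the full-length band. Blot nuclear fractions to make the claim specifically nuclear.

Compare the outcome with cellulase transcripts. To examine turnover, add cycloheximide, starting around 50 µM, and ask whether the band fades before the fluorescence does. Be cautious about your first hour as well, since GFP needs roughly 30 minutes to mature and can underreport new protein.

The size of any overestimate is not established, and some fusions remain largely whole. Until you have tested yours, write that nuclear fluorescence persisted and that intact activator was not measured and may have decreased.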